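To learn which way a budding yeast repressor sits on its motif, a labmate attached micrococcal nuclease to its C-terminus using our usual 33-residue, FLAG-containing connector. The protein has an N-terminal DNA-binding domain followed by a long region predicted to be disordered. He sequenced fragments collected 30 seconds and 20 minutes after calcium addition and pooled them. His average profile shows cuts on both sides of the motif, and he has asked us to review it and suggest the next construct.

Most people would trim the connector to about eight residues, hoping to confine cutting to one side. Here the disordered tail probably sets the reach, so trimming should change little. In other proteins it can stop cleavage altogether, perhaps by leaving the nuclease too far from DNA.

He should keep the long connector and move the nuclease to the N-terminus, beside the DNA-binding domain, with the epitope still between the two. His symmetric profile does not show that binding is unoriented. Evidence for switching ends is limited, so he should run both fusions together.

He should also stop pooling, and call sites and direction from the 30-second sample. Late peaks with poor motifs need independent validation.

For each fusion, he should align strong matches (p < 0.001) by strand and average fragment ends per base across 100 bp. He should scale by genome size over mapped fragments and subtract similarly scaled free nuclear nuclease. Once known sites clearly exceed random regions, cutting on one flank indicates orientation.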